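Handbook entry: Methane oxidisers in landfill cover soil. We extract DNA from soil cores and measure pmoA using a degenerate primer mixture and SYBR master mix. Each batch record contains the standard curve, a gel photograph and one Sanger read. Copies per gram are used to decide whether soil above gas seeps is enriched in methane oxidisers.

1. Label counts as apparent and possibly inflated, because SYBR detects unrelated products that gels and Sanger reads can conceal.
2. Assay nearby soil unexposed to landfill gas, since values near background do not show enrichment.
3. Deep-sequence high, low and background products. Search a general database so unrelated genes are recognised, and confirm candidates phylogenetically.
4. Multiply each count by its target fraction of quality-filtered reads. This only tests sensitivity, because library preparation shifts proportions.
5. If that fraction is low or enrichment vanishes, redesign the primers around confirmed local sequences and retest.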